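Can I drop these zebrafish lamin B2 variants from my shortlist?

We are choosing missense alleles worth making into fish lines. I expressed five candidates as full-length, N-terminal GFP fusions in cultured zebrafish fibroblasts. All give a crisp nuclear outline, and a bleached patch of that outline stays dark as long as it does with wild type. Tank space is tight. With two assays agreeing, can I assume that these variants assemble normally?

Keep them for now. Lamin B2 is farnesylated at its C-terminal CaaX motif, and that membrane anchor can hold a poorly polymerizing protein at the rim and restrict its movement. Both assays can therefore miss a defect for the same reason. The first step below matters most.

1. Build wild type and all five variants in two versions, one with CaaX intact and one with its cysteine changed to serine to block farnesylation. Include free GFP as a mobility reference.
2. Use one cell line and similar expression levels. Judge each variant against wild type with the same tail, because losing the anchor weakens rim targeting by itself.
3. Score about 200 cells per construct at both 24 and 48 hours, since nuclear accumulation takes time. Call a cell nuclear or cytoplasmic if at least 75% of its signal lies there, and otherwise call it mixed.
4. Bleach the rim, nucleoplasm and cytoplasm separately, comparing only matching compartments. The mobile fraction is (plateau − postbleach)/(prebleach − postbleach). Estimate the diffusion coefficient as w²/(4t), where w is the radius of a circular bleach and t is the recovery half-time.
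5. Incubate purified protein at 0.1 mg/ml in physiological buffer for an hour, then spin at 12,000 g for 20 minutes. Compare the soluble fraction with those of wild type and a known nonpolymerizing mutant. Remember that aggregates pellet as well as filaments.

A defect seen only in the serine version suggests that the anchor was compensating for it. Cytoplasmic buildup could mean poor import or poor retention, and endogenous lamins may hide defects in either version.

The evidence for this masking is thin and comes from a fly lamin, so your paired constructs will be the check for zebrafish. Until then, record that you detected no difference in the farnesylated proteins and that anchoring could conceal one.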